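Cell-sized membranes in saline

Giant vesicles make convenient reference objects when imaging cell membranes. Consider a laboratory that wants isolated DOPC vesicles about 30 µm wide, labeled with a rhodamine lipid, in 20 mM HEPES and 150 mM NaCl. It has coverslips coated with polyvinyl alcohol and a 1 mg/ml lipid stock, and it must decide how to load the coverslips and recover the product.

Use little lipid and harvest by gentle flow. Physiological salt makes vesicles swell as crowded, attached hemispheres, so the tapping that frees single spheres in low salt releases dense clusters instead. Spread 5 µl of stock evenly across a 22 mm circle, vacuum dry for at least two hours, and swell under 1 ml of buffer for about an hour. Gently pipette 200 µl up and down just above the coating. Avoid both tapping and sonication, which damages vesicles. This loading has only qualitative support, so reduce it if clusters appear after transfer.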